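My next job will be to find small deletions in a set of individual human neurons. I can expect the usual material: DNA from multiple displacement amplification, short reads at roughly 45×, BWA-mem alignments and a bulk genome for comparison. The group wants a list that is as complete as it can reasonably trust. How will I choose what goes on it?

I'm tempted to borrow perfect SNP linkage from point-mutation calling, where it works. For phaseable inherited deletions, it throws away nearly a third; I can't say how many somatic ones. Letting one reference-looking read stand on the deletion's haplotype wins back about half, along with extra false calls. So I'll count known inherited deletions recovered each way in a few cells. If the gain is substantial, I'll allow that read, still ban deletion reads on the other haplotype, and require enough support in each cell to bring estimated false discovery under 10%.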